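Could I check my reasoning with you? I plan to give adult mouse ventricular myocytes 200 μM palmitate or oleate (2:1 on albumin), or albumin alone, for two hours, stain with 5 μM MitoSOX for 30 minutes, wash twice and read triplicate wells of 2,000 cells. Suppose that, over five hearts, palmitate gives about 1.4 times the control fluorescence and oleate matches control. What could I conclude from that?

Let's start with what the ratio assumes: that the wells hold similar numbers of cells, load similar amounts of dye, and differ mainly in how fast they oxidise it. Each heart supplies its own control, so isolation quality largely cancels. Oleate also gives us a comparison matched for albumin and fatty acid load.

What might not cancel? MitoSOX is a cation, so its uptake depends on membrane potential, and palmitate could change that. To explain our result through loading alone, we would need roughly 40% more dye, equivalent to about 9 mV of extra polarisation at equilibrium. Simply supplying fuel might polarise mitochondria a little, but oleate should do that too. Palmitate stress tends to depolarise them, which would shrink our signal. Any mitochondrial burden from 5 μM dye is shared across the groups, though it makes the exact ratio less quantitative.

Next, could palmitate change which cells we read? Damaged myocytes can light up as oxidised dye binds nuclear DNA, while others detach during washing. Detachment would lower the palmitate reading. Bright dying cells could raise it, but we would need a substantial excess of them, and two hours at 200 μM and a 2:1 ratio is a mild exposure, with most palmitate bound to albumin. Extensive killing is unlikely, and a look at the proportion of rod-shaped cells would reveal it.

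So we can reasonably conclude that palmitate increases mitochondrial oxidant production in these myocytes, while the same dose of oleate has no detectable effect. We should report this as about 40% more MitoSOX fluorescence, consistent with increased superoxide, because the plate reader also detects less specific oxidation products. The result doesn't identify the enzyme responsible or establish a rule for all saturated fats, but the palmitate versus oleate comparison stands.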